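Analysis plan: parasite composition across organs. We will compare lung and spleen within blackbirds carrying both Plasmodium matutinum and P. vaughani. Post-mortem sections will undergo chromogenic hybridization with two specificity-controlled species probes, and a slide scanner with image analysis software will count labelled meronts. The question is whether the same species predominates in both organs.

The denominator will be a genus-probe count. In co-infected blackbirds, these species probes can together label fewer meronts than a genus probe despite passing controls. Software that counts stained objects inherits this omission, so shares of the species sum could favour the wrong parasite.

From every organ, we will stain four consecutive sections in one run, ordered genus, P. matutinum, P. vaughani, genus. Several aligned regions will supply species counts A and B and mean genus count G.

Where plentiful counts agree closely, we will use A/(A + B). Where A + B is consistently below G, beyond the variation between genus scans, we will tabulate 1 − (A + B)/G as unassigned and bound the P. matutinum share between A/G and 1 − B/G. An excess will prompt checks of cross-hybridization and genus staining. Sparse organs will be listed as inconclusive.

The bounds assume specific species probes and essentially complete genus detection. They are our first recourse, although their performance in tissue is unconfirmed. In organs with a deficit, we will declare predominance only when a species' lower bound clearly exceeds half.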